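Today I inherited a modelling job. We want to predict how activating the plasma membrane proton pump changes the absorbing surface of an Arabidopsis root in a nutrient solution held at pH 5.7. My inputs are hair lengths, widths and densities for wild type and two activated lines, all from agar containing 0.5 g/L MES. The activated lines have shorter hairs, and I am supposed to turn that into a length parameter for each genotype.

These lengths could give my model the wrong sign. The plates hold only about 2.5 mM MES, too little to stop activated roots from acidifying their surroundings and cutting their own hair growth short. With pH held steady, the same lines might have the longer hairs. I need measurements at two buffer strengths.

1. For a litre of 10 mM MES medium, I will dissolve 2.165 g MS salts, 10 g sucrose and 1.95 g anhydrous MES, subtracting any MES supplied with the salts. I will titrate to pH 5.7 with KOH, make up the volume, add 8 g agar and autoclave.
2. I will pour companion plates with 0.5 g/L MES and match their potassium, since the stronger buffer takes more KOH and these lines are sensitive to high potassium.
3. All genotypes will go on both media. Wild type will also go on a series from pH 5.7 to 5.0 to isolate the effect of acidity.
4. I will image every plate at three days and trace several hundred hairs per group, counting plates as replicates.
5. If the microscope is free, I will track about ten hairs per genotype to completion over eight to ten hours, separating speed from duration.
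6. I will compute mutant minus wild-type length for each medium and test the interaction between genotype and buffer. Loss or reversal of the deficit would point to acidified agar.
7. Spare seedlings will go onto 0.006% bromocresol purple at pH 6.5, where yellowing near pH 5.2 confirms acid release. Because 10 mM is only a working value, I will also check the pH of those stronger plates and raise MES if necessary, provided wild type still grows normally.

The well-buffered lengths are the better inputs for a model at fixed pH. I will enter them as measured values, since longer hairs would not prove wall loosening.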